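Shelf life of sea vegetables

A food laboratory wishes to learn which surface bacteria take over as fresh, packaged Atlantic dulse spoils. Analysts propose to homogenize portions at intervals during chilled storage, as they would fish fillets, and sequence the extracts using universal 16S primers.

Unlike fish, dulse contains chloroplasts, whose DNA these primers amplify. In frozen Palmaria stenogona, washing yields less DNA than homogenizing or swabbing but proportionally fewer host reads, plausibly by limiting cell breakage. Its fresh Atlantic relative requires a trial.

Shake 1.5–5 g in PBS with 1% BFR Peroxyvir (two hours, 180 rpm, 25 °C), clarify (300 × g, 15 minutes), and sediment the suspended bacteria (10,000 × g, 10 minutes, 4 °C). Sequence three washes and three homogenates, all extracted with GeneJET Genomic. Wash throughout the storage series if the chloroplast share falls with bacterial coverage still adequate.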